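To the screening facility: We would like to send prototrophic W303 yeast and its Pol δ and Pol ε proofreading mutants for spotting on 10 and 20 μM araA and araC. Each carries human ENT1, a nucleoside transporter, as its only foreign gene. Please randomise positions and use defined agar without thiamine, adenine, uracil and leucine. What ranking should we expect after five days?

Thank you for the request. Edge effects shouldn't bias the ranking, as positions are randomised. We notice, however, that the strains are equipped to import an inactive compound but have nothing extra to activate it. Faster supply cannot make up for a reaction that hardly runs. ENT1 will deliver nucleosides that stay largely unphosphorylated, so expect little separation, with both mutants appearing misleadingly tolerant.

On this agar, yeast's own uptake is enough, and the first phosphorylation is the principal limit. Before shipping, please integrate human adenosine kinase (ADK) and deoxycytidine kinase (DCK) into all three strains and confirm comparable expression. Together they sensitise cells to both drugs, so ENT1 is dispensable.

The Pol δ mutant should then respond at lower doses than the Pol ε mutant. Exact thresholds may vary with the construct, so include a kinase-free control, and we will titrate around 10–20 μM before the full run.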